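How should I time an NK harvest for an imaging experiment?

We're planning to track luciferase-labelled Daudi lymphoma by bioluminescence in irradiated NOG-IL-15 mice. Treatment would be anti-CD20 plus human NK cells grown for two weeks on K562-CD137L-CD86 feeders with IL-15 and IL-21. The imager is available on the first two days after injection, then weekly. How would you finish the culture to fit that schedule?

Wash the cells 2–4 days before injection and finish the culture without cytokines. If you supplement right up to harvest, expect the mice to lose weight at 24–48 hours, just when you want to anaesthetise them for imaging. The drop is usually temporary, but irradiation deepens it and some donors make it drastic. Resting prevents this while preserving both persistence and activity against Daudi with anti-CD20. Weigh before dosing and daily for at least three days, following your humane endpoints. For a day 14 injection, book the wash for day 11.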